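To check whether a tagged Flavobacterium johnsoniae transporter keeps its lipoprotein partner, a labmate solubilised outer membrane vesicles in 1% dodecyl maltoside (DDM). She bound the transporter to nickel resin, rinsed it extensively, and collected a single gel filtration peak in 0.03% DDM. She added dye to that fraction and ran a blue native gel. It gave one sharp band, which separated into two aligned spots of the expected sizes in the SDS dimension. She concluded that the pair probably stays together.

Her reading is sound, and loading the fraction directly was the right choice. Vesicle samples can cause trouble when the whole detergent extract goes onto the gel. Dissolved lipid survives a clearing spin and is suspected of smearing the proteins, which is why crude extracts can benefit from dilution in 0.5% DDM and reconcentration over a 100 kDa membrane.

Here, the transporter had already passed through two columns. These separated it from the bulk membrane material and exchanged it into fresh detergent. The sharp band confirms that there is no resolution problem to fix, and further washing would risk losing protein or loosening the partner.

She should carry on as usual, keeping the fraction cold, adding Coomassie G-250 immediately before loading and running native standards alongside it. She can then identify both spots by mass spectrometry and repeat the experiment with a fresh preparation. Any native mass she quotes will be approximate, because a membrane complex carrying detergent and dye migrates differently from soluble markers.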